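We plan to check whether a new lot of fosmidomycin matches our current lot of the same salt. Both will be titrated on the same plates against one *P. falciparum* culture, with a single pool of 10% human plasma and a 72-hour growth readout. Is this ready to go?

You are blocking one pathway and reading a final outcome, which can understate the block if another pathway fills in. Bacteria stripped of one DNA defence, for instance, may still reject plasmids using a newly awakened nuclease. Your parasites will indeed salvage plasma lipid, probably geranylgeraniol. Delipidation would reduce the IC50 about threefold, though neither that nor lipid-rich albumin removes all protection.

To spoil your comparison, however, salvage would have to favour one lot. You have the same compound, parasites and plasma on both sides, so equal active concentrations will give equal inhibition.

Go ahead as planned. Use matching twofold dilutions that reach both plateaus, repeat with independently prepared solutions, and judge the IC50 ratio against your usual acceptance limits.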